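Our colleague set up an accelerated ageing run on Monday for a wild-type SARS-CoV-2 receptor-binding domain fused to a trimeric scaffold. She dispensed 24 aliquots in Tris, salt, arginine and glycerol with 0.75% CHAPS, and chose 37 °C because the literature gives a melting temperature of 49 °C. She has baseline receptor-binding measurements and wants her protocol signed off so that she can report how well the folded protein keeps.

The run should be restarted with fresh aliquots near 25 °C. Her 49 °C figure applies without detergent. In 0.75% CHAPS, expect a midpoint around 37 °C, which leaves about half the protein unfolded as soon as it warms up. Even mild detergents can favour unfolding, probably by binding exposed hydrophobic surfaces.

To fix the exact temperature, she should scan tryptophan fluorescence from 20 to 95 °C in her formulation and in a matched buffer lacking CHAPS. The midpoint is the steepest part of the first transition in barycentric mean wavelength. The hold belongs 10–12 °C lower, where the curve is still on its baseline.

She should then compare binding on days 0, 1, 3 and 7 with a −70 °C reference. A quick decline suggests too much heat, although steady binding could conceal refolding on cooling.

The apparent 12 °C shift may partly reflect pH or salt, and other proteins show mixed responses, including stabilisation. Her paired scan checks the effect here, and any new protein or detergent needs its own.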